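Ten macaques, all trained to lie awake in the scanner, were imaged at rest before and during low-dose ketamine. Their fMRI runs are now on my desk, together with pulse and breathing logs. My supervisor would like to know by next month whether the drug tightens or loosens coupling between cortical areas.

Those logs won't capture every structured artefact. In humans, ketamine's apparent effect can switch from mostly increases after physiological or tissue regression to mostly decreases after independent component analysis (ICA) denoising. Whether macaques follow suit needs checking. I'll regress out ICA noise, motion and physiology together, then compare directions without ICA. I'll also pad the tissue model with phase-randomised copies of the ICA and physiological regressors (|r| < 0.1 against the originals). If padding imitates ICA, I'll suspect regressor count. Only changes surviving every pipeline count as robust.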